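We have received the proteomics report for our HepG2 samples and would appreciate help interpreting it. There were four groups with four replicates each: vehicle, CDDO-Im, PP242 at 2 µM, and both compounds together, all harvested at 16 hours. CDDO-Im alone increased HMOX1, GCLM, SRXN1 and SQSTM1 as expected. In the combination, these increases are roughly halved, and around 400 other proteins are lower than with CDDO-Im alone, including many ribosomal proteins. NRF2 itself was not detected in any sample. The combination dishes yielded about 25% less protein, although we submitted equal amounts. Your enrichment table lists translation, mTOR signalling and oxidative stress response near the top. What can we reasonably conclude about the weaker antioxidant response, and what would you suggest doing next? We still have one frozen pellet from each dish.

You can conclude that PP242 reduces the accumulation of these NRF2 targets, but not yet that it inhibits NRF2 specifically or does so through mTOR. The likeliest explanation is reduced translation following mTOR inhibition, which fits the lower ribosomal proteins and yield. Reduced NRF2 abundance or activity could contribute, and SQSTM1 may also be lost through autophagy.

NRF2 is scarce and routinely missed by proteomics, so its absence is uninformative. Equal loading makes the results relative to total protein, while the lower yield could reflect fewer or smaller cells. The enrichment terms summarise the same changes and do not establish a mechanism.

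First, use your PP242-only group to fit a two-factor model with an interaction term, for example in limma. This separates a lower baseline from weaker induction. Check whether unrelated proteins with similar turnover fall as much.

Next, split each pellet while frozen. Use half for qPCR of HMOX1, GCLM, SRXN1 and NFE2L2, with validated reference genes, and half to blot NRF2, HMOX1 and phospho-4E-BP1. Preserved mRNA induction points to translation or protein turnover, whereas weaker induction suggests reduced transcription.

Since 16 hours may miss the NRF2 peak, follow with a 2, 4 and 8 hour time course, including cell counts and Torin1 as a second inhibitor. PP242 may block early NRF2 accumulation independently of mTOR in HEK293T cells, though this is unsettled and may not apply to HepG2. To check, match the two inhibitors for suppression of phospho-S6K and phospho-4E-BP1. If only PP242 weakens induction, suspect an off-target effect. Cycloheximide, titrated to match PP242's effect on puromycin incorporation, would test whether slower translation alone is sufficient.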